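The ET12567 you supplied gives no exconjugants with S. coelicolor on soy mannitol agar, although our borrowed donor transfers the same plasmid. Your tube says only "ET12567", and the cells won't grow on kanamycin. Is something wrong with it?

Most likely the cells are healthy, but you have plain ET12567, without the helper plasmid pUZ8002. ET12567 provides unmethylated DNA that escapes the methyl-specific restriction of S. coelicolor, while pUZ8002 supplies both the transfer machinery and kanamycin resistance. Its absence would explain the label and both of your results. Success with the borrowed donor shows that your plasmid, spores and medium are fine.

To confirm, streak both strains on LB with chloramphenicol alone and with chloramphenicol plus kanamycin, each at 25 µg/mL. Plain ET12567 will grow only on the first, whereas ET12567/pUZ8002 will grow on both. If your order specified ET12567/pUZ8002, send us that result and the lot number to request a replacement.

The fastest way forward is to keep using the borrowed donor, so freeze a glycerol stock now. For new constructs, obtain ET12567/pUZ8002 without a vector and transform your oriT plasmid into it. Grow it with chloramphenicol, kanamycin and your plasmid's antibiotic to OD600 0.4 to 0.6, then wash twice in plain LB before mating. Allow extra time, as it grows more slowly than ordinary cloning strains.

You can also use the tube you have through a triparental mating. Mix ET12567 with a cloning strain carrying your construct and one carrying the self-transmissible helper pUB307, both sensitive to chloramphenicol. Incubate overnight on plain LB agar, then select with chloramphenicol, kanamycin and your plasmid's antibiotic. Purify a colony and test it beside the borrowed donor. If your construct is itself kanamycin resistant, confirm the helper by PCR, since selection won't distinguish them.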